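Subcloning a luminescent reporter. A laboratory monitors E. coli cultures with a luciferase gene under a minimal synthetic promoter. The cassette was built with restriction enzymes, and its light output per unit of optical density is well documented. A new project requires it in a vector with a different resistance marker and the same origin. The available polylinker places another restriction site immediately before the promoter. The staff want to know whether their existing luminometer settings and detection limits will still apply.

A short promoter has no fixed strength independent of its neighbors. RNA polymerase also binds DNA upstream of the -35 box, where the cloning junction sits. Changing just four bases there can alter output tenfold or more. Copying the cassette faithfully is therefore no guarantee, and a translational insulator cannot correct a change in transcription.

Subtract the luminometer blank, divide the remaining signal by ten, and ask whether the assay would still work. Then measure the new construct beside the old one. If it performs adequately, use it.

Otherwise, carry over the original junction and its upstream flank, or select a spacer experimentally. Spacers designed to lack motifs and structure are unreliable. In the worst junction you intend to use, insert 36 random bases just ahead of the promoter and measure about two 96-well plates of clones. Choose those matching the original light output per unit of optical density, even if others are brighter. Retest and sequence them, then change the upstream junction to confirm that output holds. Few promoters have been examined this way, so always check the final plasmid.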